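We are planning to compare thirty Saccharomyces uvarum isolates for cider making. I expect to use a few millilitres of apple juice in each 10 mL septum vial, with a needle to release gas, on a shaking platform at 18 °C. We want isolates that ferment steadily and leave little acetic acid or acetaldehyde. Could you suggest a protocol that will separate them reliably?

Settle the fill and agitation before committing the collection. With S. cerevisiae in white grape must in such vials, 5 mL left standing repeats better than 5 mL shaken. Shaken 3 mL repeats worst and yields acetic acid and acetaldehyde far above wine levels, even though its mean CO2 curves appear sound. Outcomes differ among labs, and with your species, juice and temperature this is a risk to test.

1. Take two isolates and prepare six vials of each per condition at 18 °C.
2. Run 5 mL standing beside 5 mL at your intended shaking speed, adding any smaller fill you hope to use.
3. Follow weight loss, then assay both compounds, since curves alone cannot validate the setup.
4. Calculate each mean, standard deviation (SD) and coefficient of variation (CV, or SD divided by mean).
5. Exclude conditions giving concentrations far above those of sound cider.

A gap in CV alone may just reflect different means. If shaken vials pass the concentration check and are at least as consistent, keep your platform. If standing vials pass and have clearly smaller SDs and CVs, screen all thirty isolates standing.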